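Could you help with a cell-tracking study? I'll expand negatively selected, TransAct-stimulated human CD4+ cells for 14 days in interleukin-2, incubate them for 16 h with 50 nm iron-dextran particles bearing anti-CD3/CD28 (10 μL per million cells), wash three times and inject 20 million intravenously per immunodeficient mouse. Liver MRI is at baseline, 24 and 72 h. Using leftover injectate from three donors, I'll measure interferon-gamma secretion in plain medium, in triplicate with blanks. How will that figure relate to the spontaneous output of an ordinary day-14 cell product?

I'll start with what touches these cells. Negative selection leaves them essentially free of antibody, and the initial TransAct stimulus should have largely subsided by day 14. An ordinary product shares that history and the interleukin-2, and secretes little interferon-gamma in plain medium.

Could the label disturb signaling by binding CD4? Its antibodies don't target CD4, so I can drop that. The iron and dextran should also contribute little over 16 hours.

The actual coating matters much more. Anti-CD3 and anti-CD28 clustered on particles deliver receptor stimulation and costimulation, so labeling amounts to overnight restimulation of primed effector cells. Small particles can be weaker agonists than cell-sized beads, but these cells respond readily, and their baseline is low. Three washes remove free particles and accumulated cytokine without removing bound particles or reversing activation. Medium blanks won't reveal this.

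I therefore expect your figure to overstate ordinary spontaneous output, roughly severalfold to orders of magnitude, depending on donor and collection time. It describes freshly restimulated cells, which are also what the mice receive and may traffic differently. I'd compare each donor's injectate with mock-labeled cells and cells given antibody-free particles, checking CD69 too. To track an ordinary product, I'd switch to a nonactivating iron label.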